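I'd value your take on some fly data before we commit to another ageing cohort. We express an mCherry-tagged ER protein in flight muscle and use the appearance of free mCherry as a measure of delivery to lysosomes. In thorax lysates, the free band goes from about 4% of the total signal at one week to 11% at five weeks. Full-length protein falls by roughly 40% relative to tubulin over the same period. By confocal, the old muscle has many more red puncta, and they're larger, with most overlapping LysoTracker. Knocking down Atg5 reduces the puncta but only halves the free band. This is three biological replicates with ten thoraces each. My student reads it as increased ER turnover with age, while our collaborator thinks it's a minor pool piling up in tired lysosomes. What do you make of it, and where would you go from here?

I lean towards your collaborator on slow clearance, although these data can't yet separate it from faster delivery or show that the pool is minor. Free mCherry survives in lysosomes, so it records accumulated history, and even constant delivery could give more at five weeks. Larger puncta fit that picture.

The numbers also favour caution. If the young total signal is 100, full-length protein falls from 96 to about 58, while free mCherry rises from 4 to about 7, less than a doubling. However, free mCherry can blot severalfold more weakly than its parent fusion, so that small gain might account for much of the 38 units lost. The loss could just as well reflect lower expression. Measure transgene mRNA and an endogenous ER protein, normalising the blot to total protein.

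Before ageing more flies, check the free band itself. Boiling partly breaks mCherry at its chromophore, giving fragments that can be mistaken for the roughly 27 kDa product, and proteases can clip the linker during homogenisation. Compare boiled and unheated lysates made with inhibitors, alongside soluble mCherry, and scan the unheated lanes for fluorescence. The scan needs no transfer, so it will also show whether your blot undercounts the free pool. Until then, report 4% and 11% as shares of signal. Background from boiling or clipping could explain the band left after Atg5 knockdown, but so could incomplete knockdown or Atg5-independent delivery. Ref(2)P accumulation and Atg8a lipidation will show how good the block is.

For the next cohort, I'd use a pulse and chase. Induce the reporter for two or three days with GeneSwitch or temperature-sensitive Gal80 at one and five weeks, switch it off, and sample at about 0, 2, 5 and 10 days. Faster loss of full-length protein with earlier appearance of free mCherry would support your student. Similar or slower appearance with a persistent free band would support your collaborator. Include uninduced flies to measure leak, keep to one sex, and aim for five or six replicates.

If new crosses are impractical, feed chloroquine at both ages and compare the build-up of full-length reporter, confirming that the drug works in muscle. Meanwhile, Magic Red cathepsin staining of any old flies you have would test lysosomal function directly, using reporter-free siblings because the colours overlap.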